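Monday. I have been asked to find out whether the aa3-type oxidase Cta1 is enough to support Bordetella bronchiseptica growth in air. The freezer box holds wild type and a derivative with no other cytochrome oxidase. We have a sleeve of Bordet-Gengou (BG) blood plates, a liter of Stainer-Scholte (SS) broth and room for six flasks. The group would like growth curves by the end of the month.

Most people would streak on BG and drop a colony into broth. If I do that, I can expect a clear mutant flask and the wrong answer. This strain fails on direct transfer, yet grows much like wild type once it has been on SS agar. Nobody knows why, although the extra plate does let it meet defined nutrients before it meets liquid.

So my first job is to pour SS plates, using about 1.5% agar and the broth's own supplement. I will give the mutant 72 hours on BG at 37°C and wild type 48. Both then get one restreak on SS agar so that their histories match. I am penciling in two to three days for that, with daily checks.

Single colonies will seed three starters per strain, shaken at 37°C. I will dilute these to an OD600 of 0.1 and follow turbidity and viable counts.

The evidence for this detour is only qualitative, so I will also inoculate broth from both agars at equal density. I would suspect a real defect only if both fail.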